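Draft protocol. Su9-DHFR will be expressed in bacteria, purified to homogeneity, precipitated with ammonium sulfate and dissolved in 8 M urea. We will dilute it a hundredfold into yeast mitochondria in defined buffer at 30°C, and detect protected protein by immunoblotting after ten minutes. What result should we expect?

Comments. Urea carryover needn't worry you, as mitochondria tolerate the resulting 80 mM. A harsh step can, however, remove more than intended, much as enzymes used to detach macrophages probably also clip their surface markers. When this fusion comes from reticulocyte lysate, precipitation and urea reduce its import, probably by taking away bound targeting factors.

That requires factors to be present beforehand. Your protein is pure and never meets lysate, so it has none to lose. Expect a processed, protected band that depends on membrane potential, and proceed as drafted.

1. Prewarm 50 µg of mitochondria for ten minutes at 30°C with 2 mM each of ATP and NADH, alongside the usual de-energised control.
2. Add the urea-dissolved precursor and mix immediately.
3. After ten minutes, dilute tenfold into ice-cold sorbitol buffer.
4. Treat with proteinase K, stop the digestion, and blot.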